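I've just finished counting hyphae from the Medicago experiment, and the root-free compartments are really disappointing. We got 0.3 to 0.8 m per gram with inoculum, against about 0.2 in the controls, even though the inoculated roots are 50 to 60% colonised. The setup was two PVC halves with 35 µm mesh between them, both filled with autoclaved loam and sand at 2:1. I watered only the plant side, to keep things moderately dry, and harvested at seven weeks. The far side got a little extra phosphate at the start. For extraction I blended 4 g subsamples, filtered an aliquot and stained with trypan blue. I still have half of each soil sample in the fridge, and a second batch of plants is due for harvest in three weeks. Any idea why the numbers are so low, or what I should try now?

My best bet is that the unwatered side was too dry for hyphae to spread. In order, I would:

1. Oven-dry some stored soil from both sides. If the far side is much drier, water it now in batch two and keep it moist, ideally delaying harvest by two weeks.
2. Check for gaps at the mesh, and fill any with moist sterile mix.
3. Extract stored plant-side soil alongside far-side soil. Low counts in both suggest poor recovery, so disperse with sodium hexametaphosphate, blend briefly and filter a larger aliquot.

Modest phosphate is unlikely to be responsible. At harvest, sample 0 to 1, 1 to 3 and beyond 3 cm from the mesh separately, since mixing can hide a short hyphal front. Freeze spare soil, as hyphae degrade in the fridge.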